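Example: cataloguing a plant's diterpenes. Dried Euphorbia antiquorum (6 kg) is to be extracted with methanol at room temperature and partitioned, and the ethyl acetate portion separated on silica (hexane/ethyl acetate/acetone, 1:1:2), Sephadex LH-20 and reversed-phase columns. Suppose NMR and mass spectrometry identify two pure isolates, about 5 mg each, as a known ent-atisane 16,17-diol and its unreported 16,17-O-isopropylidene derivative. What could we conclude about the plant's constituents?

Your two isolates differ by exactly what acetone adds to a vicinal diol, so the eluent deserves attention. It is 50% acetone, and silica provides a mildly acidic surface that also takes up water. An exposed 16,17-diol can form a five-membered acetonide under those conditions, particularly during a slow column or when fractions are concentrated with acidic plant material. Conversion may be inefficient, but it needn't be extensive: 5 mg from 6 kg is under one part per million, and the parent diol was demonstrably available. Natural acetonides are unusual, while methanol, ethyl acetate and the later columns offer no comparable source of the isopropylidene group. NMR and mass spectrometry establish its structure but cannot tell you when it formed.

You can reasonably list the diol as a constituent, but the acetonide is probably an isolation artefact and should not be claimed as a new natural product. To settle it, extract more plant material using acetone-free solvents and examine it by LC-MS before any silica step, with your isolate as the standard. Also expose the pure diol to silica and the original eluent. Absence from the extract at adequate sensitivity, together with formation from the diol, would confirm an artefact, whereas clear detection in the acetone-free extract would support natural occurrence.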